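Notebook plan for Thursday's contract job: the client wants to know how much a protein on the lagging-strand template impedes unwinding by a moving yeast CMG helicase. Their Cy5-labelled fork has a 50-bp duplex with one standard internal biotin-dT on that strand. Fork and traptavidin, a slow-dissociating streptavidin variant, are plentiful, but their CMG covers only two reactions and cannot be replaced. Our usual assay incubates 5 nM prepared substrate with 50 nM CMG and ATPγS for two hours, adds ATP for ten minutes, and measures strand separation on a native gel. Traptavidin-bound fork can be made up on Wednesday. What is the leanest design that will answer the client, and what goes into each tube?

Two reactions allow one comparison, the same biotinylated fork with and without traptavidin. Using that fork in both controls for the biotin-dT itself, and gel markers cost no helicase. What if the traptavidin lane showed half as much product? The moving helicase might have been obstructed, or half as many helicases might have loaded. A fork prepared on Wednesday would carry a bulky protein throughout loading, on a duplex only 50 bp long, so either reading would be possible and no enzyme would remain to distinguish them. The client is asking only about movement.

That ambiguity is foreseeable, although its seriousness is something only experiment reveals, and the measurements so far are few. With a standard short biotin linker, binding the protein first can cost about half the yield, and the loss tends to disappear when CMG goes on first. A third reaction reversing the order would test this, but the answer does not require it. Loading a common mixture gives both tubes the same start.

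Incubate 5 nM traptavidin-free fork with 50 nM CMG and ATPγS for two hours and divide it equally. Add excess traptavidin to one half and buffer to the other, allow ten minutes, then add ATP and compare unwinding at ten minutes. Confirm occupancy by gel shift before ATP, and take an early aliquot, since an endpoint could conceal a pause.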